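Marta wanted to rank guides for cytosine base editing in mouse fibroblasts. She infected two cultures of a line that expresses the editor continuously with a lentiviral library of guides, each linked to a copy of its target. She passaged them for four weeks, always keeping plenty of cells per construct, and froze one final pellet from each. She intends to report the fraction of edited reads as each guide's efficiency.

Those pellets may understate efficiency. Edits are permanent, but if active editor burdens cells, poorly editing cells can take over, whatever the coverage. From about three weeks, editing can fall and replicates can diverge.

Marta should repeat the infections, harvesting on days 10, 14 and 17, with checks on days 3, 6, 21 and 27. This timing comes from one human cell line, so her fibroblasts need those checks. She should keep consecutive days with near-maximal editing and agreement between replicates and days. Within each replicate, she should then divide summed edited reads by summed total reads for each guide and position.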